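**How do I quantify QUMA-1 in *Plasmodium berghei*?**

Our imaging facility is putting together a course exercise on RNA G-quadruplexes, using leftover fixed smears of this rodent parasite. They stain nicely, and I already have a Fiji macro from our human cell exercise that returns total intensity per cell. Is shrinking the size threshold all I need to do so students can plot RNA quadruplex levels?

**Best answer:** You also need digested slides, because the macro may be measuring a lot of DNA. In fixed *P. falciparum*, QUMA-1 seems to lose the RNA selectivity it has in human cells. Much of the staining is nuclear and removable with DNase, so cell totals inflate the RNA signal. That rests on little evidence and may not hold for your species, but *P. berghei* is also tiny and very A/T-rich.

To find out, permeabilise four smears and incubate them at 37°C for an hour, one each with plain buffer, roughly 0.12 U/µl DNase, RNases A plus T1, and all the enzymes. Add 1 µM QUMA-1 and DAPI, which should fade after DNase. Keep a fifth smear unstained.

Have students compare parasites of one stage, separating nucleus from cytoplasm if they can. For each enzyme, divide the drop from the buffer value by the difference between buffer and unstained values to approximate the share removed. Anything left after combined digestion may be nonspecific or incompletely digested. Label only the RNase-sensitive, DNase-resistant portion "candidate RNA quadruplexes".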